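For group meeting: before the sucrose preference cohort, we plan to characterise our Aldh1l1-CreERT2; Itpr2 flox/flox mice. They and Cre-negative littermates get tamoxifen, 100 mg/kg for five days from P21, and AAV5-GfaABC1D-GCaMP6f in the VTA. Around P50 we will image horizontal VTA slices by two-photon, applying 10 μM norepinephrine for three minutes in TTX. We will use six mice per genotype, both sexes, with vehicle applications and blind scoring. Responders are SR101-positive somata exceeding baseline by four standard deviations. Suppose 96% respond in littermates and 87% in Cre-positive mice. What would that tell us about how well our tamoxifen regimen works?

It is tempting for us to divide 87 by 96 and conclude that only about a tenth of astrocytes recombined. That calculation requires every recombined cell to stop responding, so we should work out whether ours would.

Poor induction is possible, but five days at 100 mg/kg is a substantial regimen for this driver, and we have no independent sign that it failed. Leftover protein is another candidate. We allow about 25 days after the last injection, which should clear most existing IP3R2, although a small remainder could still support some release. Cell identity worries us less, because although SR101 can label oligodendrocytes, our signal also requires expression from an astrocyte promoter. Misidentified cells could hardly account for nearly all the responders.

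The weak link is what we call a response. Our expectation of silent somata comes largely from cortex and hippocampus, and we have not established it for VTA astrocytes bathed in norepinephrine for three minutes. Other IP3 receptors or calcium entry across the membrane could produce a smaller, slower rise, and TTX does not prevent transmitter release that is independent of spikes. Results with norepinephrine in the VTA differ between labs, though, and even wild-type astrocytes do not respond in every preparation. With a quiet baseline and such a long window, four standard deviations is an easy bar to clear. A cell could lose most of its signal and still count exactly like a littermate cell. Vehicle applications and blind scoring would not catch this, since the remaining response would be real. Amplitudes from the same recordings would be more informative, but still would not count deleted cells.

We would therefore read 96% against 87% as saying very little about tamoxifen efficiency, whether or not the difference holds across six mice per group. We are confident that it fits both poor deletion and good deletion with residual signalling, and cannot yet say which we have. Before changing the dose or starting sucrose preference, we would measure IP3R2 loss directly by staining VTA astrocytes at P50, with the Cre-negative littermates processed alongside.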